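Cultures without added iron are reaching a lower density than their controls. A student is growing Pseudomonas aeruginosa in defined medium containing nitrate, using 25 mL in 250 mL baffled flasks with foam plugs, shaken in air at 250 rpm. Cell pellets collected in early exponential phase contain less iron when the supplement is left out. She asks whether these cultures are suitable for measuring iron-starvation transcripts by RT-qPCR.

These signs can mislead when P. aeruginosa is respiring nitrate without oxygen. Under those conditions, withholding iron almost stops division and lowers cellular iron with little induction of PrrF or pvdS. The remedy there is to add the Fe(II)-binding protein calprotectin to replete medium, which lets cells grow and induce both. Laboratories do not all agree on that behavior, so check it directly in any anaerobic work.

These cultures, however, are shallow, vigorously shaken in air, and sampled early. They are respiring oxygen even though nitrate is present. Iron omission works aerobically, and a reduced yield is expected, so proceed with the existing design.

1. Grow independent replicates with and without added iron in acid-washed flasks.
2. Collect both sets at a comparable stage of exponential growth and stabilize the RNA immediately.
3. Measure PrrF and pvdS, normalizing to a reference transcript that is stable across the two conditions.
4. Report expression relative to the supplemented cultures.

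Read a clear increase in both transcripts as the ordinary iron-starvation response.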